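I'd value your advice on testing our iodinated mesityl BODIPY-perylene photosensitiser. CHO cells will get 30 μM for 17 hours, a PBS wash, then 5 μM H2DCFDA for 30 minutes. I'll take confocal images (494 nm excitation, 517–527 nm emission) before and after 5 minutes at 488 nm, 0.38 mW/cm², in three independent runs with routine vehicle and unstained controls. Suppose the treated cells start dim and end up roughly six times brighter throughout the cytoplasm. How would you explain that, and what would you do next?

Let's start with what could brighten. We expect the sensitiser to absorb light and oxidise the trapped probe to fluorescent DCF. Comparing the same cells before and after largely cancels loading differences, but not anything else that light changes.

First, the probe can photo-oxidise by itself, and DCF accelerates that process. Our dose is 0.38 mW/cm² for 300 seconds, only about 0.11 J/cm², so a sixfold rise from that alone is unlikely. Vehicle cells given the same probe, illumination and scans will measure it. We should keep confocal scans minimal, since they add their own dose.

Second, treated cells contain another potential fluorophore, which vehicle cells cannot control for. Losing iodine or oxidising the perylene could release green BODIPY emission into our window. With a rough extinction coefficient of 30,000 M⁻¹ cm⁻¹, each molecule is excited about 30 times. At an assumed photoconversion yield of 0.1% or less, a few percent at most would convert. That could contribute if uptake is heavy, but the same excitations could generate ten or more oxidant molecules per sensitiser, making probe oxidation the likelier source. Illuminating compound-treated cells without probe will separate the two.

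Third, DCF doesn't identify the oxidant. Singlet oxygen reacts poorly with the reduced probe directly, so the signal can come through secondary peroxides, radicals or electron transfer to the excited sensitiser. DCF also diffuses, so uniform brightness doesn't locate the compound.

Provided vehicle cells stay dim, we would read this as the compound entering cells and driving light-dependent oxidation, consistent with photosensitised production of reactive oxygen species. Sixfold is not a quantitative yield. Next we would run the compound-only control and a treated, probe-loaded dark control, test azide and a radical scavenger, and look for singlet oxygen in solution through its 1270 nm emission. Then we would compare light and dark viability across concentrations.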